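Seeing the marker O4 on reprogrammed rat fat stromal cells, one might hastily count them all as new myelin-forming cells. But the factor Sox10 alone switches on O4 without completing the conversion. A better score requires another protein, myelin-associated glycoprotein, together with a branched shape.

The gene-deleting mouse line Ucp1-CreERT2 looks confined to brown fat when likely organs are tested in bulk. A broad survey with a fluorescent reporter also reveals a few cells in the choroid plexus of the brain.

Both labels seem exclusive until someone inspects everything that they mark.

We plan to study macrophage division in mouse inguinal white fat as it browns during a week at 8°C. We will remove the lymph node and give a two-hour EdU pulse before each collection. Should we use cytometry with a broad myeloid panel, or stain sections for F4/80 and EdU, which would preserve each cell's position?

The sections would rest identity on one antigen in a tissue changing state, where other cells may share it and swell the count.

| Case | Label | Possible false credit |
|---|---|---|
| Reprogramming | O4 | Partial conversion counted as complete |
| Gene deletion | Ucp1-CreERT2 | A brain effect assigned to fat |
| Browning fat | F4/80 | Dendritic cell division assigned to macrophages |

In cold brown fat, monocyte-derived dendritic cells express F4/80, and dendritic cells probably account for most immune cycling. White fat may differ, so an overestimate here is a suspicion to test.

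Start with cytometry, since an F4/80+EdU+ cell need not be a dividing macrophage. Gate out eosinophils and monocytes, require both CD64 and MerTK for macrophages, and use CD11c with MHCII on the rest. Add CD11b and CD209a to resolve monocyte-derived dendritic cells. Back-gate the EdU+ cells at each time point, including days three to four. True macrophage proliferation should appear as labelling above warm controls after dendritic cells are excluded.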